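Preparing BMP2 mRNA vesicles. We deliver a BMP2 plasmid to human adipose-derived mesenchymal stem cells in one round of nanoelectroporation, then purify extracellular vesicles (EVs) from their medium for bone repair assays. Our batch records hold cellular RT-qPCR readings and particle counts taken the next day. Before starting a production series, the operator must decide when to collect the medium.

1. Collect and replace medium every 4 hours from poration to 32 hours. EV mRNA can peak alongside cellular mRNA, near 8 hours, before release peaks near 12.
2. Measure DNase-treated transcript copies (M) and particles (N) in each fraction's purified EVs, because loading can plunge while expression and secretion remain high.
3. Compare yield, ΣM, and pooled loading, ΣM/ΣN. Stop when fractions add many particles but few copies, since these dilute the batch.
4. Treat 0–16 hours as provisional, because these timings rest on limited evidence.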